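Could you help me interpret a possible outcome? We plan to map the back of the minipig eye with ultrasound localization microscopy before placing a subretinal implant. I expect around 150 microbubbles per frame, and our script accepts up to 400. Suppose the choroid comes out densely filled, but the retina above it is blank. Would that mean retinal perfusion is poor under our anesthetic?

Most people would adjust the anesthetic or inject more bubbles, but neither tests whether the software discarded the retina. In the rabbit eye, the PALA pipeline capped at 200 detections per frame erases the retinal vessels, even though that exceeds the expected count. For minipigs and a cap of 400, this is a risk to check.

Reprocess the same recording with only the cap removed. Log detections per frame, and compare the retinal band with the avascular vitreous. If coherent vessels emerge above that background, the cap hid them, and the blank was no evidence of poor perfusion.

An uncapped map can contain too many false localizations to quantify, so use it for diagnosis. Take measurements from a complete pipeline that separates retina from choroid with low background, copying it whole and checking that its filters suit your preparation.

If uncapping restores the retina, fix the processing and leave the anesthetic alone. If the band stays empty, examine the filters, imaging plane and sensitivity, and then perfusion itself.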